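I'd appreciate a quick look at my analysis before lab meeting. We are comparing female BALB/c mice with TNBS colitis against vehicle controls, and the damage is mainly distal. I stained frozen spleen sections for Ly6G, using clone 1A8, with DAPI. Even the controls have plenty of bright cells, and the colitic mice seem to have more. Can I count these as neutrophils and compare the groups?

Yes, you can. Bright Ly6G in control animals would need another explanation in distal colon sections, where colonocytes express it and you would have to exclude epithelium and use an independent neutrophil marker. You stained spleen, which has no colonocytes and normally holds neutrophils in its red pulp. The usual reading applies.

Image all sections with the same settings, choosing fields systematically while blinded to group. Set one threshold using your negative staining control, and count nucleated Ly6G-positive cells. Check the detections by eye in several fields, looking for ring-shaped or lobed nuclei and making sure that touching cells are separated.

For each mouse, divide the total count by the red pulp area examined, then compare groups using one value per animal. Report spleen weights too if you have them, because an enlarged spleen can hold more cells at the same density. You can present these as splenic neutrophil counts without further staining.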